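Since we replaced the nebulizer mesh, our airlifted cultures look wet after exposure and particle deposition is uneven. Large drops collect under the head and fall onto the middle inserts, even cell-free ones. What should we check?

Most likely the new mesh is badly seated or its seal is leaking, so liquid bypasses it and drips. Since cell-free inserts get wet too, you can troubleshoot without cells.

1. Check the seal first. Dry the head, load your usual volume of saline and hold it over tissue for five minutes, switched off. If it drips, reseat the mesh, confirm its orientation and replace any pinched or worn gasket. If it still leaks, suspect a cracked mesh.

2. If it only drips while running, watch it spray outside the chamber, using saline. You want a steady, fine plume. Spitting or liquid pooling on the underside suggests a damaged or partly blocked mesh, or poor electrical contact. Clean it as the manufacturer directs and check the cable, without touching or wiping the mesh.

3. Confirm that the replacement has the same droplet size and output rating. Time a fixed volume and compare with your old records. A coarser or faster mesh can overload the inlet, so get the original specification or, if your controller allows, reduce the output.

4. If it sprays cleanly outside but drips once mounted, the plume is probably hitting the adapter or lid. Set the head vertical and at its original depth, dry the inlet between runs, and let the lid warm up to limit condensation.

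5. If saline works but your suspension drips, look for agglomerates blocking the mesh or surfactant wetting its underside. Disperse it freshly and rinse the head straight after each run. Very low conductivity can also cause poor output, which a little saline often fixes if your particles tolerate it.

Before returning to cells, nebulize fluorescein onto blank inserts in every position and read the recovered dye. Aim for variation within about 10 to 15% across three runs, then remeasure particle deposition, because your old calibration may no longer apply. If dripping persists, ask for a replacement head. I'd repeat the affected exposures, since the drops changed both the dose and the air interface.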